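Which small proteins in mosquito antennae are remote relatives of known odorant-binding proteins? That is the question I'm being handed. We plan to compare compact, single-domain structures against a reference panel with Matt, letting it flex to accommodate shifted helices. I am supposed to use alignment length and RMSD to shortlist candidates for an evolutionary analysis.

The choice that matters most is which RMSD goes into the shortlist. When Matt compares distant domains, its bends make unrelated pairs look much closer too, and the post-bending number sorts relatives from decoys worse than a rigid one.

So I'll export the N matches from the bent alignment, before short segments are added in the last pass, and leave the fragment movements behind. One Kabsch fit of all those Cα atoms, as positioned in the starting files, gives me the RMSD I want. Candidates get ranked by RMSD − mN, lowest first. Labeled pairs will set m and the cutoff, keeping at least 90% of true relatives and excluding as many random decoys as possible.

Some candidates could share a helical fold without sharing ancestry. Rigid scoring's edge holds for SABmark domains against random and sequence-similar decoys, but it is unproven for such look-alikes. I'll include some when I test on reserved superfamilies, to see how often they pass. The rigid ranking will provide my first shortlist.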